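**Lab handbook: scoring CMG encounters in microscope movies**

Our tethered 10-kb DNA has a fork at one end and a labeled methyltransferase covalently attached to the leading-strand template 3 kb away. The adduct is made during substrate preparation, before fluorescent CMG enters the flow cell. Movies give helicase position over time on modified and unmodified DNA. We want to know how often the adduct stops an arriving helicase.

1. Count only helicases seen traveling up to the adduct, and divide the number that stop by the number that arrive. These molecules have already loaded, so loading efficiency cannot enter the fraction.

2. Prepare the substrate in the usual order. Attaching protein beforehand is troublesome on forks only tens of base pairs long, where it can apparently crowd the loading site and reduce product. That situation calls for CMG first and roadblock second. At 3 kb from the junction, this adduct is too distant to crowd anything there.

3. Keep the existing attachment. Unaided release is a weakness of streptavidin on standard biotin-dT in duplex DNA, and a covalent adduct needs no biotin challenge.

4. Fix a minimum dwell time for a stop, and apply it at the same position on unmodified DNA, because CMG also pauses spontaneously. Record dwells cut short by bleaching as lower bounds.

5. Report excess stopping as an effect on translocation. Calling it purely steric requires a melting comparison, since a protein can also stabilize the duplex.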